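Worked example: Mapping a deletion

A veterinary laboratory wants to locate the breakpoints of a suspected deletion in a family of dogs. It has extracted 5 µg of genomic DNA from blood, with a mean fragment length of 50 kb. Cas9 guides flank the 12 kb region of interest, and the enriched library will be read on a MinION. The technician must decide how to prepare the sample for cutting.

Dephosphorylate the DNA as the standard protocol directs, so that adapters favor fresh Cas9 cuts. This treatment falls short with short material such as amplified cDNA, whose plentiful 3′ hydroxyls apparently carry adapters into the pores unless first blocked with terminal transferase and ddGTP. Here, however, fragments average 50 kb. Picomoles of ends are approximately 3 × micrograms ÷ kilobases, giving just 0.3, against 10 for an equal mass of 1.5 kb cDNA. Blocking is therefore unnecessary. Inactivate the phosphatase, cut, dA-tail and ligate as usual.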